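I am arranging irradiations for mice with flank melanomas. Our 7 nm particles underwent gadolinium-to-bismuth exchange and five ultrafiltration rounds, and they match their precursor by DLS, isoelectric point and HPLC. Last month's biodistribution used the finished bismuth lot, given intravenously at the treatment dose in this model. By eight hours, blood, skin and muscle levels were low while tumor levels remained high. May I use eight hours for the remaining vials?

Yes, go ahead with eight hours. Timing becomes doubtful when a reprocessed particle near the kidney's filtration threshold inherits its precursor's interval on the strength of routine bench tests. Those tests can miss a small size increase that prolongs circulation, which calls for Taylor dispersion sizing and fresh animal measurements.

Your interval, however, was measured on the finished lot, after all processing, with the dose, route and tumor you will use. It already shows a loaded tumor with little metal in blood or adjacent tissue. Randomize the mice and treat them as planned.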